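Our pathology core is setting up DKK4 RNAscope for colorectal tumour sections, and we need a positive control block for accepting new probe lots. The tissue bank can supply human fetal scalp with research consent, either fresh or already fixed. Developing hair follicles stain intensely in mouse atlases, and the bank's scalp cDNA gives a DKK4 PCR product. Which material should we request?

Request fresh scalp and stimulate it before embedding. Directly fixed human fetal skin has essentially no stainable DKK4, whatever mouse atlases show, so you would reject good lots. PCR detects even trace expression.

Incubate pieces on filters for about 20 hours at 37°C in DMEM with 5% fetal bovine serum, adding 250 ng/mL WNT3A and 500 ng/mL RSPO2. Embed them beside vehicle-treated and uncultured pieces, expecting clear, weak and background signal, respectively. Confirm placodes and intact RNA with EDAR. Supporting evidence is thin, so verify this gradient before adopting the block.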